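A hasty reader takes one symmetrical size-exclusion peak as proof that an antibody fragment is pure. If the source is bovine plasma, that peak can also contain light-chain pairs of about 50 kDa alongside the 55 kDa product. The column merges them, whereas a high-resolution gel distinguishes them.

In general, a peak is assigned wholly to its expected component whenever the method cannot resolve the others.

**Worked case**

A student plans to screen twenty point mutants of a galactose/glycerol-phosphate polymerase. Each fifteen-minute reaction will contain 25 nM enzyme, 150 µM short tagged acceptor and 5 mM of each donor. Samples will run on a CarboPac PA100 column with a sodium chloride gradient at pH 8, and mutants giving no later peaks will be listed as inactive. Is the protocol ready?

The protocol treats everything at one retention time as a single substance. The acceptor corresponds to the antibody fragment, but this time the hidden material is what we want to find. Galactose decreases retention and glycerol-phosphate increases it, so a slow mutant can add five repeats with hardly any shift. Its mutated residue would wrongly be declared essential.

Change the readout before screening. Combine quenched samples with an equal volume of 2 M sucrose and separate them on 25% polyacrylamide, having checked that known short products resolve. Image fluorescence and stain with Alcian blue and silver. Count a mutant as active if it gives an acceptor-dependent ladder or smear distinct from the acceptor and single-transfer controls.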